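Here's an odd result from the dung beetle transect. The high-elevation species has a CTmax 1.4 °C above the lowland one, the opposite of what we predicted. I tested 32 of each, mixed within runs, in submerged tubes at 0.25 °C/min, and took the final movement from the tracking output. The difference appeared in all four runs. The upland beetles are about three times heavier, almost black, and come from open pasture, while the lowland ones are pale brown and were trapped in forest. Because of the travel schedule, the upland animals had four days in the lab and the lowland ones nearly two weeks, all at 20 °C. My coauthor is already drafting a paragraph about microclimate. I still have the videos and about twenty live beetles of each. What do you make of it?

I'd check the tracking before keeping that paragraph. A large black beetle's last twitches are easier to detect than a small pale one's, so the software may be calling the lowland endpoint early. Ramp endpoints can also run late, probably because bubbles or flicker count as movement after coma, particularly if the noise threshold came from a constant-temperature assay. That would contribute to the gap only if it affects the upland beetles more. Your gap is only 5.6 minutes of ramp, and either bias could recur in every run.

These are the possibilities, in the order I'd pursue them.

1. Detection bias can be settled in an afternoon. Have someone who hasn't seen the output score final movement for a dozen of each species, then compare manual minus automated values, keeping the sign. If that value is about 1.4 °C higher in lowland beetles, you have your explanation. Any clear bias justifies rescoring all 64 by eye. If automated endpoints fall after the beetles have stopped moving, reset the threshold using a dead beetle of each species filmed through a whole ramp.
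2. Unequal acclimation could contribute, since nearly two weeks at 20 °C may have lowered the lowland beetles' tolerance or condition. Hold the remaining animals with fresh dung under identical conditions for another two weeks, then retest in mixed runs against a background that shows both clearly. Score by eye too, noting loss of coordination as well as final movement.
3. Thermal lag makes heavier beetles seem more tolerant, although they would need to trail the others by an extra 5.6 minutes to explain everything. Put a fine thermocouple inside a freshly killed beetle of each species, run the usual ramp, and correct to body temperature.
4. The difference may be real. Dark beetles in sunny pasture can get much hotter than forest beetles lower down, and CTmax often changes little with elevation. Loggers at the dung surface and in the soil at both sites would give your coauthor some evidence.

Do the video check before using any live beetles, since you have enough for only one good repeat. If the pale legs aren't visible even by eye, film that repeat closer up. Should the gap survive, report it as a species difference consistent with microclimate, because two species can't separate habitat from elevation, size or ancestry.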